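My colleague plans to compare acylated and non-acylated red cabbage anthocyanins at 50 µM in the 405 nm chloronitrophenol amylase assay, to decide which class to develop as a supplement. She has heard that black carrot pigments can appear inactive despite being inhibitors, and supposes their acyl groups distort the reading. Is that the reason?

Some black carrot preparations do look inactive optically yet inhibit calorimetrically at 100 µM. I suspect optical interference, without blaming acyl groups, although differing assay concentrations could also explain it. Labs disagree, and cabbage may differ, so she should compare product standard curves with and without each preparation.

Unchanged or faster rates need calorimetry regardless: inject enzyme once into substrate, with and without a verified 100 µM anthocyanin, alongside matched cyanidin-3-glucoside. Inhibition reduces initial power and extends the reaction. She should choose her class afterward, without presuming that acylation helps.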